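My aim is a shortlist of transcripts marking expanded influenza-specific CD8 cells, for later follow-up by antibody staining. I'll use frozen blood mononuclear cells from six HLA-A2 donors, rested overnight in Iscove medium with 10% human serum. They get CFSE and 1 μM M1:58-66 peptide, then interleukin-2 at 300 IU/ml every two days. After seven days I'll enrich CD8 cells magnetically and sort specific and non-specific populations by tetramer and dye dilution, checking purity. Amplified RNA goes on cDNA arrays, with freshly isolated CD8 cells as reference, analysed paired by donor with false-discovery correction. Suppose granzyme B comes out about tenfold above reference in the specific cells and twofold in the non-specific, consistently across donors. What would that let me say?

The fresh reference has not spent a week in serum and interleukin-2 or been through the same sort, so some of any rise above it could come from culture and handling. Interleukin-2 at 300 IU/ml can induce granzyme B in bystander CD8 cells, which may well explain the twofold increase. That increase should not be credited to peptide recognition.

Could culture explain the tenfold rise too? It would have to act much more strongly on the specific cells for reasons unrelated to their response. Yet both populations come from the same donor and culture, and pass through the same enrichment, sort and amplification. The non-specific cells therefore show what those conditions do, and comparing the two sorted populations cancels the fresh reference. Ten divided by two leaves about a fivefold difference.

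Provided that paired contrast passes your false-discovery threshold, you can say that granzyme B transcript is roughly fivefold more abundant in expanded influenza-specific CD8 cells than in non-specific cells from the same cultures. That fits their differentiation into cytotoxic effectors and earns it a place on the shortlist.

Rank the other candidates by the same specific versus non-specific comparison. For the follow-up, stain granzyme B intracellularly after fixation and permeabilisation, alongside CD8, tetramer and CFSE. This will show whether the transcript difference carries through to protein, and whether it reflects more positive cells or more granzyme B per cell.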